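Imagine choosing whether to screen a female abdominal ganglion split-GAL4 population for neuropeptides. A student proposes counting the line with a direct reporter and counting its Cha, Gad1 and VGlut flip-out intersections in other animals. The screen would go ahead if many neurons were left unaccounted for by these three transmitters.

**What does the subtraction assume?**
It assumes that the intersections label distinct cells within the counted parent. In this tissue, at least one line has intersections adding to almost twice the parent, making the supposed remainder negative.

**What should the student report?**
The student should give four separate counts, with spreads and animal numbers, and compare the intersection sum with the parent. Even a sum that fits justifies no remainder without verified nesting.

**How should the screen be decided?**
Drop the leftover criterion, and decide from pilot peptide staining in the parent genotype.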